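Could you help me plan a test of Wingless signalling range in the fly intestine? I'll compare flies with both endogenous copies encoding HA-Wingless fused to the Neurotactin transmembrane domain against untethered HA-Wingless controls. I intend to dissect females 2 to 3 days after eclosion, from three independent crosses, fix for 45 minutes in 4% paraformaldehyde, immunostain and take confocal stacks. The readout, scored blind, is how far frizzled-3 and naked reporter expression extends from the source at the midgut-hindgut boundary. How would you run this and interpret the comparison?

Your comparison depends on knowing where Wingless is made. Both the boundary epithelium and nearby visceral muscle express it, so contact with a producing cell could look like signalling at a distance. Your stacks can resolve this if you map the sources in both layers, ideally with wg transcript detection, since HA also marks protein that has moved.

Tethering could also alter boundary development, changing distances through cell packing or folding. Measuring in both micrometres and cell diameters handles that. Reporter persisting from pupal stages might blur the edge, but is unlikely to hide the loss of a gradient many cells long.

I'd run it as planned, with matched reporter copy number, parallel staining and identical confocal settings. Plot background-subtracted intensity from the source edge into the midgut, recording peak height and extent for each gut, and compare peak-normalized profiles to separate weaker signalling from shorter reach. I'd expect graded expression in controls and expression confined near producing cells in tethered flies. If both reporters contract while staying strong at the source, that supports a need for Wingless release to achieve its normal range, including during development. Loss at the source too would suggest reduced activity, while unchanged profiles would suggest that release is dispensable for this readout.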